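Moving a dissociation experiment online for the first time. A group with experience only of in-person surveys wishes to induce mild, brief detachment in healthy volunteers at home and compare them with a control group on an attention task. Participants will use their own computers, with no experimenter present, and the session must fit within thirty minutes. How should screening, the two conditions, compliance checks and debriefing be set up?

A good starting design compares five minutes of dot staring with five minutes of easy judgements about changing neutral pictures, randomly assigned in Gorilla or similar. Dot staring needs no equipment and is easier to standardise than mirror gazing. Reading a factual article is another possible control, but avoid a nature video, since watching passively and alone in dim light can itself cause detachment and shrink the group difference. Pilot with about twenty per group to check that detachment ratings separate and the control's stay near baseline.

Screen in a separate survey, excluding under-18s and anyone reporting dissociative disorders, PTSD, psychosis, panic attacks, seizures or high trait dissociation (commonly 30 or above on the DES-II). Require a computer, a quiet lit room and no intoxication.

Allow seven minutes for consent, task practice and baseline ratings, five for the manipulation, one for repeat ratings, five for the attention task and seven for final ratings and debriefing. Keep the task short because detachment can fade within minutes, and rate sleepiness and anxiety as rival explanations.

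For compliance, require full screen, log tab switches and include two or three tones needing a keypress in both groups, since more would disrupt the induction. Ask afterwards whether people really did the exercise, assuring payment regardless. Preregister exclusions and compare dropout between groups.

Every screen needs a stop button leading to the debrief, with a grounding exercise, a recovery check and support contacts. Provide these at the start too, since a distressed participant may simply close the browser, and agree a follow-up procedure with the ethics committee.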